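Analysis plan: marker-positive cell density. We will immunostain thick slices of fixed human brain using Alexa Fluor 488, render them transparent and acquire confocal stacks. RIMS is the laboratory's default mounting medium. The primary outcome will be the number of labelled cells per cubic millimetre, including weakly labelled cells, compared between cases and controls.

Because iohexol in RIMS dims this dye, default mounting could hide weak cells. We will therefore pilot OPTIClear, whose lower iohexol content lessens the loss without abolishing it. Spare stained slices will be imaged in buffer, then in either RIMS or OPTIClear (after at least six hours at 37 °C), with acquisition settings fixed. Signal over background will be calculated superficially and at counting depth, both after equilibration and after our scheduled delay. All study samples will go into OPTIClear if it improves that ratio. Otherwise, we will retain RIMS.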